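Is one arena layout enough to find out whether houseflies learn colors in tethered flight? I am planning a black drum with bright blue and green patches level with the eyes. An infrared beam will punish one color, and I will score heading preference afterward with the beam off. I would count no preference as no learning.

Use two heights, because that layout could hide learning. In Drosophila, color patches on black give next to no memory at eye level or lower, and work best about 20° up. Fruit flies trained on low patches still escape the heat, so good training performance is no reassurance. Houseflies need not share that optimum, which is why you should compare. Mount the heads level, interleave groups viewing identical patches at 0° and +20°, and judge by preference with the beam off. Add the raised group before you run your first batch.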